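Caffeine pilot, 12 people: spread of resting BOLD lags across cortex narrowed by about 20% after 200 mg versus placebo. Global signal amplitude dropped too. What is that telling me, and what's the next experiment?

My best bet is that caffeine has changed the signal you measure lags with, largely by keeping people awake. Drowsiness produces large, slow global waves with their own timing across cortex, and caffeine is known to reduce global signal amplitude as vigilance rises. Losing those waves could explain both findings.

A vascular contribution is also likely, since 200 mg typically cuts cerebral blood flow by 20 to 30% and can speed up the BOLD response. Cortical lags may reflect local response timing more than blood travel, so speeding up the slowest regions would narrow the spread. That reading isn't settled and needs testing. However, lower flow should, if anything, lengthen transit times, so I wouldn't read the narrowing as faster blood delivery.

The third candidate is estimation bias. A weaker global signal usually scatters lags, but it can narrow their spread if weak, late voxels fail your fit threshold. Check that first by comparing interquartile ranges in voxels that fit well in both sessions. Then add noise to the placebo data until peak correlations match the caffeine data, and refit. If that reproduces the narrowing, you may have no timing change at all. Also see whether the spread grows late in the placebo runs, which would suggest drowsiness.

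Next I'd run a double-blind crossover in about 24 to 30 people, refining that number from your paired differences and assuming a smaller true effect. Scan before and 45 minutes after dosing, with sessions a week apart. Collect ten minutes of eyes-open rest with eye tracking or EEG and end-tidal CO2, multi-delay ASL, and a CO2 challenge or paced breath-holds to provide a strong vascular timing signal. Add a wide-field reversing checkerboard, 6 s on and 24 s off, which drives visual cortex almost simultaneously and so exposes local response timing.

If the narrowing disappears in vigilance-matched periods and is absent from the challenge lags, arousal is the likely explanation. If it survives matching and appears in the challenge too, it is probably vascular, and ASL will show whether arrival time itself has changed. If checkerboard and resting lags narrow together in the same voxels, that points to the local response.

Record habitual intake and standardise abstinence, or recruit light users. In daily coffee drinkers, placebo is a withdrawal condition, with raised flow and sleepiness that could inflate your effect.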